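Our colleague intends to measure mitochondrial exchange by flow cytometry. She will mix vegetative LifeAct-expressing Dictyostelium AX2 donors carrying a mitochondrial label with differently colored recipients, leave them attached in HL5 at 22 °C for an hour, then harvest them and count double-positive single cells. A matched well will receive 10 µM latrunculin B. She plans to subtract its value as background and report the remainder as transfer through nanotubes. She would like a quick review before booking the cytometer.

The background well needs to change. In these cells, 10 µM latrunculin B raises nanotube frequency more than tenfold, taking connected cells from a few percent to roughly a third. The treated tubes can hold mitochondria and seem to deliver material to neighbors, although it remains an open question whether transfer goes up. Her subtraction would treat the best-connected sample as the unconnected one, and the cytometer would never reveal this, because harvesting destroys the connections.

She should substitute 50 µM cytochalasin D, which leaves no visible tubes even in the presence of latrunculin B. That calls for a short microscope session before any cytometry.

She needs four wells of her own strain, all with the same DMSO concentration, containing vehicle alone, 10 µM latrunculin B, 50 µM cytochalasin D, or the two together. After the same one-hour exposure, she should count tubes by brightfield or with a freshly applied membrane stain. The cells must be alive, since fixative damages tubes, and LifeAct should not be the scoring channel, since the drugs act on the actin it reports.

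The well containing both drugs is the real test. With only about one tube per hundred untreated cells, an empty field in cytochalasin alone says little. An empty field despite latrunculin B says much more.

She should then wash the cells and watch for normal shape and crawling to return, as their tolerance of this much cytochalasin D has yet to be shown.

Even a validated control will not make the remainder purely tube-mediated. Cytochalasin D can alter engulfment and movement, either of which could reduce the double-positive count. She should call the difference cytochalasin-sensitive transfer.

She can book the cytometer once tubes persist or increase with latrunculin B, disappear in both cytochalasin wells, and the cells recover. Surviving tubes or poor recovery mean choosing another dose or inhibitor.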